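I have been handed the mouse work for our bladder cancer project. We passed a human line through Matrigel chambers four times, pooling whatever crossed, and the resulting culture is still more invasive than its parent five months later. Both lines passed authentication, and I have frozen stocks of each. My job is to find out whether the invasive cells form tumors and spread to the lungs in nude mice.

My first thought was to compare tumor sizes, but whose tumors would they be? Pooling carries parental-like cells along, and neither lasting invasiveness nor authentication excludes them. The mouse selects again, so they could produce nearly every lesion.

I need a heritable marker before I inject. I will compare DNA content and copy number between the lines, sorting any distinct peaks before profiling them. If nothing differs, I can barcode characterized clones.

Then I will measure the selected subpopulation's share of the actual injection batch. I must keep unfixed tissue from each tumor and accessible lung deposit, and freeze some for DNA. From DAPI-stained nuclei, I will calculate selected nuclei divided by all human tumor nuclei, leaving out mouse stroma, and set that beside the injected share. Since ploidy can change, a distinguishing amplification would help confirm ancestry.

I will credit only the populations I recover. If the selected cells vanish, they lost in this mixture and host. To learn whether they can grow alone, I would purify them, retest invasion and inject them separately.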